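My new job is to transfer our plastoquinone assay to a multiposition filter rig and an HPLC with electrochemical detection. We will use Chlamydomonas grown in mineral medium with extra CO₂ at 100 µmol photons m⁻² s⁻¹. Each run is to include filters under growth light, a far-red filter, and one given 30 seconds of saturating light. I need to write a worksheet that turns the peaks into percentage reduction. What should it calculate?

The growth irradiance of 100 catches my eye. Photoautotrophic Chlamydomonas raised there and illuminated on filters has some two-thirds of its plastoquinone reduced, whether under growth light or after five minutes of dim white light favoring photosystem II. The saturating treatment manages only about half, even when DBMIB blocks plastoquinol oxidation. My routine samples could therefore outrun my top calibration point, whichever detector I use.

That behavior is known for one CO₂-supplemented strain, so I'll check ours. Every replicate culture will supply two filters with identical handling time, one for saturation and one for our most reducing light at its usual duration. If the second is reliably higher, saturation isn't our limit.

As a first fix, I'll try making the lead column F, plastoquinol divided by the sum of oxidized and reduced plastoquinone. The next will hold 100 × (F − F_ox)/(F_red − F_ox), where ox means far-red and red means saturation. Clipping would throw information away, so that column gets no upper bound.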